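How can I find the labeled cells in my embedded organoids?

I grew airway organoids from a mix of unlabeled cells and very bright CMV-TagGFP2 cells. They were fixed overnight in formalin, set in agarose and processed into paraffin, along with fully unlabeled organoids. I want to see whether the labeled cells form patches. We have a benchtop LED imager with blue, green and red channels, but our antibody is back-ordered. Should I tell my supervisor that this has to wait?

Reporting that the slides are unreadable without antibody could write off a signal you already have. Abundant TagGFP2 can come through paraffin dimmed yet visible, and finding out takes about an hour.

Run a mixed and an unlabeled section together. Heat them at roughly 60°C only until the wax liquefies, clear twice in xylene, and pass through 95% ethanol, 75% ethanol and distilled water, allowing 3 minutes per jar. Add a water-based antifade containing DAPI and a coverslip. Do not boil them in retrieval buffer, since that can finish off the fluorescence.

Photograph the green channel right away, keeping the brightest cells just under saturation, and lock that exposure for the control. You want cell-shaped patches clearly brighter than unlabeled organoids. Debris shining in both green and red is probably background.

One caution is that this experience comes from mouse lung, and other labs have lost even bright reporters in wax. Save consecutive sections and stain a known positive when the antibody arrives. Matching patches support your images, whereas many extra cells mean you were undercounting. Darkness alone never proves absent expression.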